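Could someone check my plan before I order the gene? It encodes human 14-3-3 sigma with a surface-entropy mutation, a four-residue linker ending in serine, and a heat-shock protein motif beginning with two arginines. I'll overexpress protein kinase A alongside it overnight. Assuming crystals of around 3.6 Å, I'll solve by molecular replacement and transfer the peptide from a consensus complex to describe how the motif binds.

Best answer: You expose the whole molecule to an active catalyst, then identify the product by what you meant to make. Whenever other groups can react, preparation adds new forms, and a coarse measurement confuses them with the desired one. Plant biochemists face this when mildly acidic extraction converts arogenate, a precursor, into phenylalanine. They end up measuring something their own procedure made.

For you, the reactive step is phosphorylation, and the bystander is the linker serine. Its phosphate could sit in the usual pocket, and you would report motif binding with both register and direction wrong.

Hold the order. Protein kinase A can apparently modify a serine just upstream of the arginines, and that stretch, read backwards, resembles a normal site well enough for 14-3-3 to bind it. The evidence is sparse and your motif may well bind normally, but change that serine to glycine or alanine, and keep threonine out too. When you have maps, calculate them without peptide first. Trace from the conserved C-terminal tryptophan, allowing for tails from neighbouring dimers, count residues to the phosphate, and compare both chain directions before accepting the transferred model.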